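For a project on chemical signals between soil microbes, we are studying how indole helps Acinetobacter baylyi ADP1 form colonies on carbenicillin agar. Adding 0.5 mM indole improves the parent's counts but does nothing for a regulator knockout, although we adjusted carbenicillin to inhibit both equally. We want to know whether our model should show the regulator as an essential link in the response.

Suppose counts reflect defences induced by indole minus the stress it causes, a plausible but unproven model. Protection then occupies a concentration window, which a mutation could move. A moved window and an absent one can look identical at 0.5 mM.

Therefore, plate each strain at 0, 0.1, 0.25, 0.5 and 1 mM indole, boxed separately, with and without its carbenicillin dose. Calculate log10[S(i)/S(0)], where S(i) is the count with antibiotic divided by that without at indole level i. A reproducibly positive value anywhere makes the regulator dispensable. Evidence for shifts comes mainly from Pseudomonas, so let your curves decide.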